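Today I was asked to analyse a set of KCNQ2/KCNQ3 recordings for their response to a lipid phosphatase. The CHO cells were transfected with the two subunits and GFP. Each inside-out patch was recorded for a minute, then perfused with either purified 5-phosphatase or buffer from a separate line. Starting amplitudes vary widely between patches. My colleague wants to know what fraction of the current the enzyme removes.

Can I trust the starting current as a denominator? I would hesitate with cells expressing Pseudojanin and its anchor, because that enzyme is active before rapamycin and can suppress most of a sensitive current before recording begins. Labs have had mixed results on that, so anyone using those constructs should check uninduced current density against phosphatase-dead controls.

Here, though, the cells expressed only channel and GFP. The phosphatase came through the perfusion line after the baseline had been recorded, so it had no opportunity to affect that baseline. The ordinary within-patch ratio is right, and it also handles the differing numbers of channels per patch.

I'll divide each patch's leak-subtracted current at a fixed time after the switch by its current just before the switch. Excised patches run down, so I'll use identical time windows for the buffer group. The fraction removed beyond rundown is 1 − (mean enzyme ratio / mean buffer ratio). I'll send my colleague that estimate, its confidence interval and a plot of the individual patches.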